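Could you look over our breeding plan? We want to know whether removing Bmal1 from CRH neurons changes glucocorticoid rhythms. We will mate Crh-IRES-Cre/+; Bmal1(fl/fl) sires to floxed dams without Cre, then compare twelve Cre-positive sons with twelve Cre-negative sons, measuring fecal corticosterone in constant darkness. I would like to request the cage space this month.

Your cross gives only one Cre copy, which in floxed males leaves BMAL1 in paraventricular CRH neurons. Two copies remove it and blunt corticosterone rhythms in darkness, so your design could miss a real effect. Results differ between labs, so before expanding, co-stain CRH and BMAL1 in your own floxed males with zero, one and two copies, perfused at the same circadian time. Keep your cross if one copy deletes well. If only two do, use homozygotes, adding unfloxed Crh(Cre/Cre) controls to reveal knock-in side effects. Change strategy if those controls are abnormal or neither dose deletes.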